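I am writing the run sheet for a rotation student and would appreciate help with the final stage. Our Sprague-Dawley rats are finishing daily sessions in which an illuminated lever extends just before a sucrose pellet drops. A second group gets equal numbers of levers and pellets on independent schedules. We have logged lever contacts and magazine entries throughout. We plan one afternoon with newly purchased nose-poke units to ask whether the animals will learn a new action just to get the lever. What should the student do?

The design depends mostly on what the lever predicted. After ethanol training, an initial test can miss a preference that shows up in only some later sessions, sometimes solely in sign-trackers, so about four daily tests are advisable. Brief habituation does not ensure an earlier effect, and the idea that exploration hides it remains unproven. Your rats received sucrose pellets. Food cues commonly support new responding within one session, with no habituation described, so go ahead with your afternoon.

1. Finish training and use the contact records to identify sign-trackers, meaning the rats that engage the lever. Write down your comparisons before testing.
2. The next day, take out the magazine and install both units. Balance the active side within each group so that a favored side cannot pass for learning.
3. Withhold sucrose throughout. Have each of the first three active pokes extend the lever for 2.5 seconds, then switch to a variable-ratio 2 schedule. Record inactive pokes, but give them no consequence.
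4. End the session 30 minutes after the first active poke. If a rat never makes one, end it at 60 minutes.
5. Compute (active − inactive) for paired rats minus (active − inactive) for controls. The inactive unit accounts for general poking, and the controls account for any appeal of a moving, lighted lever.
6. Analyze group and aperture together. Also compare sign-trackers with the remaining paired rats, correcting for multiple comparisons.
7. Report contacts with the earned lever separately. They show attraction, while the pokes tell you whether it reinforces a new action.

Timing is not identical in every laboratory, so have the student plot both units' counts through the session to check how responding develops in your chambers. A reliably positive estimate in step 5 answers your question.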